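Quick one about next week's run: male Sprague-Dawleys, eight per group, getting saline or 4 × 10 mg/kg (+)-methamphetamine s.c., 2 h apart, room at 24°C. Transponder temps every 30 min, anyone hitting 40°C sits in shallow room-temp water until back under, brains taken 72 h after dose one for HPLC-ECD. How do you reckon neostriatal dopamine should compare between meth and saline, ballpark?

I'm starting from the fact that four 10 mg/kg doses, two hours apart, normally damage striatal dopamine terminals in adult rats. The injury depends strongly on hyperthermia, and a 24°C room should let that develop. So I'm looking for anything in the handling that would remove the effect.

The water is the obvious candidate, because besides preventing deaths, it takes away some of the heat that drives the damage. Wet fur also keeps cooling a rat after it comes out. To abolish the depletion, though, the cooling would have to hold the animals near normal temperature for much of the dosing period. Here it only starts at 40°C and stops once they are back under, with further doses pushing them up again. I'd expect hours of elevated temperature, so the rescue should trim the worst lesions while leaving a large effect.

I also wonder about the duller steps. The transponders are inert and spare the rats repeated rectal probing. Any brief anaesthetic for implantation should be long gone if they go in a few days ahead. The saline and injection stress are shared between groups, and brief wetting is very unlikely to shift tissue dopamine by tens of percent days later.

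Could I just be seeing acute drug action at sampling? The brains come out 66 hours after the last dose, and methamphetamine's half-life in rats is roughly an hour, so the drug will have cleared and the deficit should mainly reflect terminal injury.

I'd expect neostriatal dopamine in the meth group to be roughly 40 to 50% of saline, with anything from about a 40 to 70% loss being unsurprising. If controls run around 10 ng/mg wet tissue, that means roughly 4 to 5 ng/mg, with the rats that stayed hottest generally losing the most.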